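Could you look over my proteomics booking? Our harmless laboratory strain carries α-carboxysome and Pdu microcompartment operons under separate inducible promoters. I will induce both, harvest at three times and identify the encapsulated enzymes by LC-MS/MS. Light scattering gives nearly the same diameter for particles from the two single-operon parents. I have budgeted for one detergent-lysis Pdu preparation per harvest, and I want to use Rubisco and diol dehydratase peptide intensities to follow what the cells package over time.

Book two preparations per harvest. The spectrometer sees only what the purification delivers, and a Pdu preparation can leave carboxysomes behind despite their matching diameter. Carboxysome shell peptides would be no reassurance, since shell proteins mix while cargoes stay largely apart.

1. Halve every harvest while the cells are intact.
2. Take one half through your Pdu protocol as written.
3. Take the other through the standard carboxysome protocol. Sonicate in TEMB buffer with CelLytic B, clarify at 12,000 × g, pellet at 47,000 × g, and run a 10–50% sucrose gradient at 105,000 × g for 30 minutes. Find the particles by immunoblot.
4. Measure both enzyme activities in each product, confirm intact particles by electron microscopy, and inject the samples separately, searching for both cargoes and both shell families.
5. Keep lysates and discarded fractions to trace anything missing.

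Do not merge the protocols to save instrument time, as the reason for their selectivity is unknown. It is established in only one host, so first run both parents through both procedures to measure recovery and carry-over.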